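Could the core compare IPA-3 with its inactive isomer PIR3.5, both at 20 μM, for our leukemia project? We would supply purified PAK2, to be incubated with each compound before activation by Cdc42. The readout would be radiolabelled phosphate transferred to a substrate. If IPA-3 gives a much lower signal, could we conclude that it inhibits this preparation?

IPA-3's fluorescence often worries people, but it cannot disturb a radioactive readout. Your design does rest on a supposedly inert analogue, and such a reference conceals an effect whenever it pushes the measurement in the same direction as the drug. In HL-60 cultures, PIR3.5 kills far more cells than IPA-3 does, so it needs validating in each line before serving as a background for death.

That problem requires living cells, and your tubes will contain purified protein. You are measuring kinase activity, the very property for which PIR3.5 is an established negative control.

So yes, a clearly lower signal would show inhibition of your preparation. We will run the usual paired reactions, adding the compounds before Cdc42, and report IPA-3 activity as a percentage of the PIR3.5 value.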